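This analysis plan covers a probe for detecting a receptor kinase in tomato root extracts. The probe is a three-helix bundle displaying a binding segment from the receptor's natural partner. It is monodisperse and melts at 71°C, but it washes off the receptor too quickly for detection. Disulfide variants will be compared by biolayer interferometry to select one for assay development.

The comparison will include crosslinks at the graft junctions, between the motif and the third helix, and between the far ends of the motif-bearing helices. That last, scaffold-only variant will count as a full candidate and never as a neutral control. Stiff helices can transmit a distant constraint, so even a stable probe may gain over tenfold in affinity, surpassing local crosslinks. Because precedent is sparse, no ranking will be assumed. Each monomer, including the parent, will be scouted from 5 nM to 50 µM, retitrated around its own KD, and ranked by affinity and off-rate.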